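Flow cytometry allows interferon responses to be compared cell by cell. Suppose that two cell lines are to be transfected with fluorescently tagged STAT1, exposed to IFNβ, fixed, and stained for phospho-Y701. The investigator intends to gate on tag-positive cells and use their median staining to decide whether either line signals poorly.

Whenever possible, stain endogenous phospho-Y701 and total STAT1 in untransfected cultures, with and without interferon. Overexpressed STAT1 can be phosphorylated without stimulation, even without IFNAR1, and a cytometer would count that signal too, potentially concealing a defect. This behavior is documented only by unquantified blots in one mouse fibroblast setting. Constructs work properly in some other cells, for reasons still unclear. Therefore, compare untreated and treated tag-positive cells in a line known to signal. Use the construct only if resting staining is low and induction is distinct.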